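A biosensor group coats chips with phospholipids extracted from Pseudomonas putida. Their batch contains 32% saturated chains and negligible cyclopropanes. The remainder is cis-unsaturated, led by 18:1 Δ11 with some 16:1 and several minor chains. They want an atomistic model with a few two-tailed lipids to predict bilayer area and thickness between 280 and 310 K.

A model built entirely from 16:0/18:1 Δ11 would probably overestimate thickness and underestimate area, especially near 280 K. The correction follows from two influences on packing.

First, straight chains pack closely, so their share must be conserved. If a fraction p of lipids has one saturated tail and the rest have none, the saturated-chain fraction is s = p/2. Using that pair everywhere gives s = 0.50. Reaching 0.32 requires p = 0.64, leaving 36% of lipids with two unsaturated tails. Applying this split within each headgroup preserves the headgroup ratios.

Second, chains with different lengths and kink positions fit together poorly. Replacing them with one species removes disorder even when s is correct. A kink nearer mid-chain disrupts packing more, so non-native Δ9 can restore some of it. The candidate is therefore 64% palmitoyl-oleoyl and 36% dioleoyl lipids.

This argument gives only the direction of the compensation, and findings differ between labs. Check area, thickness and trans dihedral fraction against a full-composition simulation across the range, watching for cold-end curvature. Use the full mixture to predict leakage.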